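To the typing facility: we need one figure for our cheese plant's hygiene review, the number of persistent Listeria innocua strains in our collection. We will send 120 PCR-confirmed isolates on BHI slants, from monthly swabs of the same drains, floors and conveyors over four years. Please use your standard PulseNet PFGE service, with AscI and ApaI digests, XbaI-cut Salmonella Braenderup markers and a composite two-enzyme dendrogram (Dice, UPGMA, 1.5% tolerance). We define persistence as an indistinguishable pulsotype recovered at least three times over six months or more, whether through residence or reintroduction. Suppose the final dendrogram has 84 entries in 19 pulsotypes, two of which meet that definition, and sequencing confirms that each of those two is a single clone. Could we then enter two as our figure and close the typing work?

The two strains themselves look secure. PFGE can lump unrelated isolates, but sequencing has excluded that for these two. Reintroduction could mimic residence, but the definition accepts both. A prophage change could split one lineage into several pulsotypes, but the criterion is an indistinguishable pattern, so that leaves the count as defined intact.

What I cannot reconcile is that 120 isolates go in and only 84 appear. The figure is meant to describe the collection, and 36 isolates, or 30%, are unaccounted for. Sequencing the two clones says nothing about them. Entering two assumes that the missing isolates contain no further persistent strain and would not lift any of the other 17 pulsotypes to three recoveries over six months.

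Could the losses be harmless? Dead slants or poor plugs might be scattered at random, although even that could hide a qualifying third recovery. But a composite dendrogram normally includes only isolates with usable patterns for both enzymes, and failure can be a property of the strain. DNA methylation can block a restriction enzyme, and some isolates degrade their DNA during the run. A clone like that would drop out every time it was recovered, leaving a perfectly tidy tree. I don't know that this has happened, but 36 isolates leave ample room for it.

The cheapest way to find out is to compare the submission list with the dendrogram and look up the gels and sampling dates for each absentee. Repeated uncut DNA with one enzyme, alongside matching patterns with the other, would point strongly to a missed clone.

I would not close the work, and I am confident that these results support only "at least two, among 84 of 120 isolates typed". Account for the 36 first, then sequence those that remain untypeable, counting any recurring clone against the same time criterion before entering a final figure.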